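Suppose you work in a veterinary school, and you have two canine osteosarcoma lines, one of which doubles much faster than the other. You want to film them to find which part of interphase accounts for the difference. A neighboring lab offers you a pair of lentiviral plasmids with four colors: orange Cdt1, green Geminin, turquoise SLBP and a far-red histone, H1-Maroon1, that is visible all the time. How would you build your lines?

Most of you would put in all four and sort on the color that never switches off. But ask what that color contributes. It shows chromosomes condensing, while your question concerns G1, S and G2, which the other three distinguish. Then ask what it might cost. In human U2OS cells, stable lentiviral H1-Maroon1 can hold back proliferation. The evidence is slim, and we cannot assume dog cells respond alike, but you would be risking the very quantity you came to measure.

So cut the histone fusion out before you make virus. Give each vector a different antibiotic resistance, and select for both.

A second temptation awaits you at the sorter. Among the cells with little green, some blaze in both orange and turquoise. They look like superb G1 cells, yet they are often resting or senescent. Leave them behind, and take cells with modest orange and moderate turquoise as your G1.

Finally, because you have changed species, confirm that the colors agree with DNA content and that each line grows like its parent.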